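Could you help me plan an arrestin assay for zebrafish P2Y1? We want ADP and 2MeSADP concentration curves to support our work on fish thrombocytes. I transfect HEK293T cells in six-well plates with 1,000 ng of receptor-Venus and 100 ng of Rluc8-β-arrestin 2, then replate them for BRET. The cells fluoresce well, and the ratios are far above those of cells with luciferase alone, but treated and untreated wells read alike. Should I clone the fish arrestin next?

First try much less receptor. Excess acceptor is customary, but P2Y1 can be active without ligand. When it is abundant, it can recruit so much arrestin beforehand that agonist has nothing to add. Your high baseline fits this explanation. The evidence comes from tagged P2Y1 in one cell line, so test your construct as follows.

1. Keep arrestin at 100 ng, provided luminescence is reliable. Add 1, 3, 10, 30, 100, 300 or 1,000 ng of receptor plasmid, equalize total DNA with empty vector, and include donor-only cells. These amounts are a starting screen. The lowest matter most, because halving your present dose could leave you on the same plateau.

2. Treat each transfection with vehicle, 10 µM agonist or 1–10 µM of the inverse agonist MRS2500, and read after 15 minutes. Confirm that these concentrations suit the fish receptor.

3. Divide acceptor emission by donor emission. Net basal BRET is vehicle minus donor-only, and ΔBRET is ligand minus vehicle.

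4. Check that luminescence stays constant and that the baseline falls with receptor dose. Plot net basal BRET against the acceptor-to-donor expression ratio. Specific association saturates, whereas free Venus gives a weak, straight line.

5. Repeat the baseline with 0.2 U/mL apyrase to test for released nucleotides. Basal P2Y1 recruitment can persist, so apyrase cannot replace dilution. It also cannot fully exclude local release.

6. Read the three treatments together. A high baseline that drops with MRS2500 and barely rises with ADP means too much receptor. As expression falls, the agonist response should emerge while the inverse agonist response fades.

Run your curves at the dose giving the largest reproducible positive ΔBRET, probably near the low end. Keep high expression for any inverse agonist curves.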